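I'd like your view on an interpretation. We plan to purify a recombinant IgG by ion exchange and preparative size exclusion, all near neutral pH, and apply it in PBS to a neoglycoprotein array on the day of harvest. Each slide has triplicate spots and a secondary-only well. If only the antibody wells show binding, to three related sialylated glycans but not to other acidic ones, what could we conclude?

Simple charge attraction is the usual fear with sialic acids, but the other acidic glycans staying dark would argue against it.

An additive-free protein giving a selective pattern does raise another question, since handling can create binding, probably through aggregation or partial unfolding. IgG frozen in plain PBS can light up particular array spots while its size-exclusion trace stays normal, and acid elution can do something similar. That is why frozen stocks get 0.2 M trehalose or 1% bovine serum albumin, and are checked on artifact-prone spots.

Those artifacts require the stress to have happened. Your antibody goes from culture to slide in a day, meeting neither ice nor acid. Run it in PBS as planned, with no stabilizer, and report the result as evidence that it recognises a feature shared by those three glycans.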